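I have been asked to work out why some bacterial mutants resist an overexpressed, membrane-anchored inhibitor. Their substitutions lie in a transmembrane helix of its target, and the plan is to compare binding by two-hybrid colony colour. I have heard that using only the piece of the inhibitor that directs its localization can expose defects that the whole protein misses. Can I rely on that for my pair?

Without it, I could mistake failed recruitment for tolerance or hyperactivity. In *Bacillus subtilis*, FtsW V204F and P206L weaken association with YneA's transmembrane segment and remove visible septal recruitment of the overexpressed inhibitor, yet the faint full-length colour looks the same as with wild type. The segment alone reveals the defect there. My proteins may behave differently, so it is my first probe to try, with microscopy to check it against.

Imaging therefore comes first. I will put each substitution at the native locus and compare tagged inhibitor in mutant and parent under identical induction, with an independent marker for its site of action and a blot for intact, similarly abundant fusion.

Next I will use truncations to look for a stable piece that localizes alone, whether or not it inhibits. If there is one, I will test it against both versions of the target, beside full-length inhibitor and negative controls.

Should recruitment persist, I will pursue activation or tolerance. Should it disappear along with a drop in segment binding, I will report impaired recruitment.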